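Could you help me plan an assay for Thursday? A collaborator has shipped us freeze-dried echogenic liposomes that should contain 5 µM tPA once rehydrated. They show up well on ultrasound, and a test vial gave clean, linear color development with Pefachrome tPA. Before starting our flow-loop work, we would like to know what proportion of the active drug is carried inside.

Enclosed tPA in such liposomes can cleave small substrates while staying shielded from proteins, so an intact-versus-lysed assay can mistake it for external drug. Instead, incubate aliquots for five minutes with buffer or fourfold excess active PAI-1, dilute, and measure initial rates. Divide the PAI-1 rate by the buffer rate. This residual fraction is your answer, as long as 0.5% Triton before the inhibitor removes nearly all of it.

Findings differ among laboratories, so also run Triton alone. Any clear increase beyond its effect on free tPA means your estimate is low.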